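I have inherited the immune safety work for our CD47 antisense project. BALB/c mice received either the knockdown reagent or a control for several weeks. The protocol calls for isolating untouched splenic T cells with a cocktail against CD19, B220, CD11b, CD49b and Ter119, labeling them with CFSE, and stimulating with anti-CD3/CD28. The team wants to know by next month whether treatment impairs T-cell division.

Ordinarily I would plate equal totals and read overall CFSE loss, but that could count dividing NK cells as T cells. Immature ones lacking CD49b, CD11b and B220 escape this cocktail, and knockdown may increase them. The limited evidence comes from C57BL/6, so I must check our mice.

I will stain both groups before labeling and at harvest for CD3, CD4, CD8, NKp46 and CD122, since NK1.1 staining fails in BALB/c. I will plate my target number divided by the CD3+ fraction and read division within NKp46-negative CD4+ and CD8+ cells. Any difference must also survive further purification.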